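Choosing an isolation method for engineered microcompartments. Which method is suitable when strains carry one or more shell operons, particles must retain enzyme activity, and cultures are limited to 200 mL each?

Use mild detergent lysis followed by differential centrifugation, which suits parallel 200 mL cultures and generally preserves activity. Rock the cells for 30 minutes in 5 to 10 mL of buffered half-strength B-PER II with salt, magnesium, lysozyme and DNase. Clear at 12,000 g for 5 minutes, pellet at 20,000 g for 20 minutes, and wash in cold detergent-free buffer.

Carboxysomes need nearer 50,000 g, and small synthetic shells 100,000 g or more, so keep every supernatant. With multiple operons, track a cargo marker for each type. Co-expressed alpha-carboxysomes and Pdu compartments can share shell proteins yet purify separately, so for that pair, split the culture, run each standard protocol and assay both enzymes in both preparations.

Sonication is fine for alpha-carboxysomes but can break Pdu shells. If detergent inhibits your enzyme, try lysozyme with osmotic lysis. Affinity capture suits shells with exposed tags, while a sucrose gradient is worthwhile when purity matters more than yield.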